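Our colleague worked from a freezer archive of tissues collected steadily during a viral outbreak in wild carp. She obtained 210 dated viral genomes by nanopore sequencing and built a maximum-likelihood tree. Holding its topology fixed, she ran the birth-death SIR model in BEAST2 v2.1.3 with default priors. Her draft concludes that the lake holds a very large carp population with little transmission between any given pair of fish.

That conclusion is premature. Even with a fixed topology, these settings can exaggerate population size roughly fivefold and understate pairwise transmission roughly tenfold.

She should refit both by approximate Bayesian computation, simulating about ten trees per proposal and favoring proposals with high average tree-shape kernel similarity to her time-scaled tree. This usually estimates them better. Her removal and sampling rates should stay, since BEAST2 is stronger there.

Not every lab finds this bias, so she should run both methods on simulated carp outbreaks with known parameters before revising the draft.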